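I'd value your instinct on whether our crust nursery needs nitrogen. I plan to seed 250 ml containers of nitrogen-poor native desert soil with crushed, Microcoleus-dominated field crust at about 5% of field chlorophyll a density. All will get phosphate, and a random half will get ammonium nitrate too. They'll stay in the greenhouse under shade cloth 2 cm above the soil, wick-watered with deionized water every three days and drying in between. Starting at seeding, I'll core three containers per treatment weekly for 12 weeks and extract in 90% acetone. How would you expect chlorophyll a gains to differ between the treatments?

I'd expect chlorophyll a to rise in both treatments, but faster and probably further with ammonium nitrate, assuming a moderate dose. I'm more confident of that direction than of the size of the gap.

My starting point is that Microcoleus doesn't fix nitrogen. Your soil has little, deionized water adds none, and supplying phosphate to everything makes nitrogen the likeliest limiting nutrient. The phosphate-only containers will have to rely on the small soil pool and on fixers that came with the crust, such as associated heterotrophic bacteria, Nostoc and Scytonema. The curves may overlap for the first few weeks while the filaments recover from crushing, then separate as demand grows. Fixers could narrow the gap later on.

Could cyanobacteria settling from the air supply some of that chlorophyll? Some will probably land, since shade cloth isn't a filter. But 5% of field density is roughly a few milligrams of chlorophyll a per square metre, which means something like tens of millions of cells per container, already suited to this soil. Stray arrivals would start orders of magnitude behind, and they would have to grow much faster through the same repeated drying, which favours crust organisms over fast-growing aquatic weeds. They would also land on both randomized treatments alike. I can't see them accounting for your gains or changing the comparison.

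With three containers per treatment each week, individual dates will be noisy because crusts grow in patches. I'd compare the whole 12-week trajectories of chlorophyll a per unit area, taking the seeding cores as the baseline. If the nitrogen curve pulls ahead and stays there, add nitrogen to the nursery recipe. If both climb together, the soil and resident fixers are supplying enough, and phosphate alone will do.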